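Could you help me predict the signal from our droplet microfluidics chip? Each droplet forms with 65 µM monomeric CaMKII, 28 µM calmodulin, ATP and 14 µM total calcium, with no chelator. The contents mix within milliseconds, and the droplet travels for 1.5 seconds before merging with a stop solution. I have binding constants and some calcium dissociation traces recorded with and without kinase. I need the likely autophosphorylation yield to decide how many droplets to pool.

Simulate the loading of each calmodulin lobe over time. Your droplets hold little calcium, and because the N-lobe releases it quickly while the C-lobe fills slowly, both will rarely be full together. Taking fully loaded calmodulin from an equilibrium Adair-Klotz equation could leave you pooling about a hundred times too few droplets. That is so even though letting only the full form bind kinase lowers output severalfold.

1. Treat calcium as a finite addition. Free calcium plus all bound ions must always equal 14 µM.
2. Define nine calmodulin states, with zero, one or two ions per lobe, and nine kinase-bound counterparts. Give every binding step a net rate of kon × [partner A] × [partner B] − koff × [complex]. This lets calmodulin bind kinase first and finish loading afterward.
3. For each cycle, require Kd(calcium, free calmodulin)/Kd(calcium, bound calmodulin) = Kd(kinase, before loading)/Kd(kinase, after loading). Fit your dissociation traces to split that ratio between on and off rates.
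4. Let calmodulin-bound subunits pair and phosphorylate, at about 1 per second with four ions and 10 to 20 times slower with one loaded lobe. Integrate to 1.5 seconds.
5. Sample the uncertain parameters and rank their partial rank correlations with that yield. Watch pairing affinity and, at low calcium, kinase affinity for calcium-free calmodulin.
6. Plot free calcium and all loading states. Fully loaded species together cannot exceed a quarter of total calcium, or 3.5 µM.

For faster scans, keep the kinetics but load each lobe's two ions together. Expect this four-state version to run roughly 10 to 60 percent high.

These error sizes come from well-mixed monomer models without experimental validation, so check one pilot pool. They also combine slow loading with calcium depletion, so recompute them for clamped calcium, pulses or holoenzymes. The gap should narrow with sustained, saturating calcium and longer transit times.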